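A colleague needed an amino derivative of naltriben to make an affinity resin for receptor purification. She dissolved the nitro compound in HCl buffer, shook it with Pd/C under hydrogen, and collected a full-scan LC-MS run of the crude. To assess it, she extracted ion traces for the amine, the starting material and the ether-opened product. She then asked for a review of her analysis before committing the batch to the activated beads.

Her three traces would miss a chlorinated amine. HCl can supply chlorine during hydrogenation of a phenolic morphinan, probably to the electron-rich phenol ring, even though Pd/C and hydrogen often remove aryl chlorine. The evidence is qualitative and limited to a related naltrindole, so she needs to check her own crude.

She should add 33.96 to the amine's [M+H]⁺ of 431.20 and extract 465.16 in positive mode. One chlorine gives a coeluting partner at 467.16 with about a third of the intensity, and the pair should normally elute apart from the target. Negative mode is unsuitable because a chloride adduct of the desired amine gives the same nominal masses.

If the pair is present, she should remove that compound before loading the beads. Its amine can also couple, and washing will not remove it afterward. For the next batch, she should hydrogenate the free base with acetic acid in place of HCl, which takes away the chlorine source.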